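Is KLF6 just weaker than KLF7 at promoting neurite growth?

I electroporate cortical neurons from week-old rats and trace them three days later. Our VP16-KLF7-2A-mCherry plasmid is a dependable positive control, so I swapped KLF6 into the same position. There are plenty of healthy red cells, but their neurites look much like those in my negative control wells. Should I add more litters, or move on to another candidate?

Best answer: Change the construct first. KLF6-2A-mCherry can lose most of KLF6's growth effect, even though VP16-KLF7 works in that position. Red fluorescence doesn't prove that KLF6 is fully active.

Reclone KLF6 untagged, with its stop codon. Mark cells by co-transfecting a separate EGFP plasmid, at one part reporter to four parts KLF6 plasmid. Give controls an inert gene at the same ratio and total DNA, then trace the green neurons.

Evidence for this penalty is limited, so run your old construct alongside to see what it costs you.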